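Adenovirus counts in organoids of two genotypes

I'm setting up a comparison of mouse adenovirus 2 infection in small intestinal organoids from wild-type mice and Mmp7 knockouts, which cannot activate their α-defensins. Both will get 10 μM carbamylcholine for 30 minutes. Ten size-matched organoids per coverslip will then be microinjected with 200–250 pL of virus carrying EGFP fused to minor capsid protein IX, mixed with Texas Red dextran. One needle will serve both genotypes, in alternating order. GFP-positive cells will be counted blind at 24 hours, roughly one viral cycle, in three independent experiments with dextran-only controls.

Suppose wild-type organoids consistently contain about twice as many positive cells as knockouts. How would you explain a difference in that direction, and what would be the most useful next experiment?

I'll follow the virus from the needle to the count. A shared needle and alternating order should equalise delivery, but the inoculum could then leak out or be diluted. Knockouts would need to lose roughly half their effective dose consistently. With matched sizes, identical carbamylcholine treatment and dextran revealing leaks, that seems unlikely.

In the lumen, virions meet Paneth cell secretions, which contain mature α-defensins in wild types and precursors in knockouts. Bound defensins could neutralise particles, but these cationic peptides could also help them attach to cells. Once attached, might incoming IX-EGFP make a cell look positive without infecting it? Incoming capsids should give faint puncta, far below the signal from newly made protein, so I doubt they could double the count. At about one cycle, secondary spread should add little, so I am mostly counting initial infections.

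The remaining ambiguity is that MMP7 has other substrates, and its loss might alter epithelial susceptibility. That is possible, but defensin activation is its best-established job in Paneth cells, and these peptides contact the virus directly.

My reading is therefore that mature α-defensins enhance infection by this enteric virus, probably by improving attachment or entry. Next I would inject knockout organoids with virus mixed with a mature, folded mouse α-defensin such as cryptdin-2, over a range of concentrations, alongside its unprocessed precursor and vehicle. Restoration towards wild-type counts by the mature peptide alone would tie the difference to defensin activation, and a cold-binding assay could then separate attachment from later steps.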